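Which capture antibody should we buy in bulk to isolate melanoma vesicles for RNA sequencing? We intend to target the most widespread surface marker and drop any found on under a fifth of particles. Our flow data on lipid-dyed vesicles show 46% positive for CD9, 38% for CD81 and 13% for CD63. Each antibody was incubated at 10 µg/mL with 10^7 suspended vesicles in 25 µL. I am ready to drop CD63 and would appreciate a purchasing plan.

Confirm the ranking before you order, because your staining format may have penalized CD63 alone. In so little liquid, its positive fraction can come out around four times too low relative to a 100 µL incubation, while CD9 and CD81 are unchanged. A gap of that size could move it from last place to first. Simply repeating with double the antibody could give the same misleading answer.

Remeasure all three markers in both 25 and 100 µL, with inputs from 2.5 × 10^6 to 10^7 and antibody from 2.5 to 20 µg/mL. Include an isotype at every dose so that rising background is not counted as improvement. For each marker, find the most economical setup where the percentage has stopped responding to greater volume, lower input and higher dose. Apply your one-fifth cutoff to those values. Do not just multiply 13% by four, as the effect is known only for a narrow set of vesicles and reagents. If CD63 is still climbing, keep it as a candidate.

Then pilot the leading antibody on beads before buying in bulk, since suspension staining does not establish capture performance.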